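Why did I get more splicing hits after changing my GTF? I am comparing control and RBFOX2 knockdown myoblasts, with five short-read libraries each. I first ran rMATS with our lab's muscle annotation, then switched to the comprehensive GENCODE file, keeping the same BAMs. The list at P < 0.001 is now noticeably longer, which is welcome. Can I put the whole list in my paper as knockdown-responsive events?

Not yet. rMATS builds events from the annotation, so isoforms your myoblasts never express create extra comparisons. Your gains probably mix real events with nonexistent structures, and tightening P will not remove every false one, because it only tests whether counts change.

Match the runs by coordinates, allowing inclusion and skipping labels to swap, and flag the GENCODE-only calls. Verify each path separately, using long reads or, failing that, split reads across every defining junction, pooled over both conditions. A cassette exon needs both inclusion junctions and the skipping junction. Keep supported calls, report the unsupported fraction for each annotation, and confirm key events by RT-PCR.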